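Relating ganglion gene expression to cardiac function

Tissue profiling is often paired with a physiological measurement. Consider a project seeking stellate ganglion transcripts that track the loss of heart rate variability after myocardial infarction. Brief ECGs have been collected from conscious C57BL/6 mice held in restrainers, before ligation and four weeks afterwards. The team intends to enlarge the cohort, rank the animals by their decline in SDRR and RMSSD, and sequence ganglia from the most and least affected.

Such a ranking is useful only if the declines exceed measurement noise. Restrained C57BL/6 mice have little variability to lose, so the sequencing could end up comparing groups sorted by chance. In C57BL/6 × 129/Sv F1 mice, initial values are approximately three to four times greater, and infarction removes about 60–80%.

Before enlarging the cohort, select the background by its baseline on the actual apparatus. Take ten-minute ECGs from identically acclimatised hybrids and C57BL/6 mice aged three to six months. Require a severalfold hybrid excess that is abolished ten minutes after intraperitoneal atropine (0.5 mg/kg) and propranolol (1 mg/kg). This verification matters because support is limited to a single laboratory, while others have had inconsistent results.

Next, allow two females or 2.5 males for every infarcted tissue donor, as only about half will survive. Include shams, record on days 3, 7, 14 and 28, and power for less than the expected decline. Submit tissue only after the infarcted animals separate from the shams, and keep both groups on one background.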